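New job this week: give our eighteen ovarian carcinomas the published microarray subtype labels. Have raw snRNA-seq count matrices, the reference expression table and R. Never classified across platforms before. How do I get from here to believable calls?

I'd pseudobulk each tumor, standardize genes within each platform, and assign subtypes by correlation to the reference centroids. First confirm histology and get the reference's sample labels. The four TCGA subtypes apply only to high-grade serous tumors.

- Remove poor nuclei and doublets, then sum raw counts per tumor twice, once from malignant nuclei (identified by markers and inferred copy number) and once from all nuclei. Process the sets separately. Malignant-only profiles guard against unevenly recovered normal cells pulling a tumor from its subtype. Here you also need all cell types, because the mesenchymal and immunoreactive subtypes depend heavily on stroma and immune cells.
- In edgeR, keep genes above about 1 CPM in at least three tumors, apply TMM, and take log2 CPM.
- Map probes to current gene symbols, keep the highest-mean probe per gene, and intersect the datasets.
- Z-score each gene separately in each dataset, which removes much of the platform and nuclear bias. This assumes a broadly similar subtype mix, so be wary if your eighteen were selected.
- Use the published signature, or choose 50 to 100 markers per subtype with limma. Average these within reference subtypes to make centroids, and cross-validate there, selecting markers inside each fold.
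- Assign each tumor by its highest Spearman correlation, recording the margin over the runner-up.
- Bootstrap the genes 1,000 times. A reasonable rule, fixed beforehand, is to accept calls that recur in 80% of runs and beat a gene-permutation null, leaving the rest indeterminate.

For a second opinion, run the Bioconductor package consensusOV, which takes Entrez IDs and implements several published classifiers. It is also the better starting point if your table lacks labels. If your cohort is skewed, compare with single-sample scores from singscore, though these remain sensitive to nuclear bias.

Then check the biology. Mesenchymal tumors should be rich in fibroblasts and immunoreactive ones in T cells and CXCL10, and calls should not track batch or depth. Nuclei preps often under-recover lymphocytes, so immunoreactive may be undercalled. Malignant-only calls are not always better, so where the two disagree, inspect the normal cells and report both. Bulk RNA-seq on even a few tumors is the best external check, including of which profile to trust. Expect several ambiguous cases, as these subtypes overlap even on arrays.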